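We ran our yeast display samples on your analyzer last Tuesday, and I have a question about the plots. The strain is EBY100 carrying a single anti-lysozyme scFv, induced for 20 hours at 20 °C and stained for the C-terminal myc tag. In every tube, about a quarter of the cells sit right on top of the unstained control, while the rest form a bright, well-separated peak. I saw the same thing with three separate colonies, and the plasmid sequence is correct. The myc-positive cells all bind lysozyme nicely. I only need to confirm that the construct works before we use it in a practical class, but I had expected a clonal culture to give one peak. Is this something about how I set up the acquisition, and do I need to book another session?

Your construct works, and you don't need another session. A negative population of about a quarter is normal for EBY100 display, even from a single colony. Some cells have lost the plasmid, while others haven't induced or are young daughters with little surface protein. An acquisition problem wouldn't give you a clean, bright peak that also binds lysozyme.

For the class, keep the same induction conditions, starting from a fresh, actively growing culture in selective glucose medium. Have the students gate on single cells, plot myc against lysozyme binding, and report the median binding signal of the myc-positive cells. The negative peak makes a handy internal control, so tell them to expect it.

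You can also induce a few days ahead and keep the cells at 4 °C.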